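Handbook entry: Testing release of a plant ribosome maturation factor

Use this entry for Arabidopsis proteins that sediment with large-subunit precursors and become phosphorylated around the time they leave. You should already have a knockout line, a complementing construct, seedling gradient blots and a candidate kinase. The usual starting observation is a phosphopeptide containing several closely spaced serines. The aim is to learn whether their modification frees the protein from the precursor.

1. Choose the likeliest target serines from conservation, kinase consensus and mapped sites, and convert them together to alanine. This aims to remove the signal while sparing binding. Without obvious candidates, use both halves and an overlapping middle group.
2. Add overlapping pairs from that core, the core plus one neighbour, and the remaining serines alone. These help distinguish signalling residues from binding residues.
3. Transform these and the complete alanine replacement in the same batch. Complete replacement may weaken attachment enough to make the kinase unnecessary, giving normal plants even when a smaller change would trap the protein.
4. Include a glutamate version of the core. It should ease the defect, although mimics sometimes fail.
5. Score growth, bound fraction and rRNA processing against wild type and the knockout. Follow the most strongly retained variant, since substitution count need not predict severity.
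6. Run kinase assays and salt washes. A complete mutant that is less phosphorylated, healthier and more easily extracted suggests bypass. This check matters because the precedent is a single protein whose weakened binding was only inferred.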